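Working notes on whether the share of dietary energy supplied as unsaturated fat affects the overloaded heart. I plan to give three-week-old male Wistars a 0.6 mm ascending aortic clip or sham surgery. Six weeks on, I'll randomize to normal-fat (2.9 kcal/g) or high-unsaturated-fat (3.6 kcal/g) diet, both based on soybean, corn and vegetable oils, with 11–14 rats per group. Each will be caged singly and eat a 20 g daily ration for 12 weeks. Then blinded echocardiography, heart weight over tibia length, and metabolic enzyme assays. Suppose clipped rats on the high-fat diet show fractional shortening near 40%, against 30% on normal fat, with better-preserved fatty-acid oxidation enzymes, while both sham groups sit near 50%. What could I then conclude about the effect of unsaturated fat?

If your conclusion turned out wrong despite randomization, blinding and matching shams, I would trace it back to the food hopper. A fixed ration prevents free overeating, but yours matches grams, and the diets differ in energy density. Twenty grams supplies 58 kcal on normal fat and 72 kcal on high fat. That is 24% more energy daily, or nearly 1,200 extra kcal per rat over 12 weeks.

The gap would close only if the high-fat rats left about 4 g a day. Male Wistars of this age eat roughly 20–28 g of ordinary chow, so I would expect most to finish or nearly finish either ration. Your normal-fat rats may then be mildly restricted while the others are close to fully fed. That is enough to alter growth, insulin, cardiac loading and fuel use, especially with a fixed clip on a growing animal. Extra energy might support an overloaded heart, although mild restriction can also be protective, so you can't assume the direction of the bias.

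Your shams can't settle this, because healthy hearts could maintain 50% shortening at either intake while overloaded ones respond differently. Tibia length corrects heart weight for skeletal size, but not for nutrition. The preserved oxidation enzymes fit induction by fatty acids, but they would also accompany milder heart failure from any cause.

You could conclude that the higher-fat, higher-energy ration left clipped rats with better shortening and oxidation enzymes, roughly halving the shortening deficit. You could not attribute that to the share of energy from unsaturated fat. Before starting, match calories, for example with about 16.1 g of high-fat diet against 20 g of normal diet, formulated so that fat replaces carbohydrate and daily protein and micronutrients are equal. Weigh leftovers and track body weight. To credit unsaturation specifically, add an isocaloric saturated-fat group.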